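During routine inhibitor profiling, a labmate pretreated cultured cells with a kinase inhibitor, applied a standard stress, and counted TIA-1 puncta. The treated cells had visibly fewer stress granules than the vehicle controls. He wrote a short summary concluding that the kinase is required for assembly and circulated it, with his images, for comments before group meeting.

The conclusion needs one control above all, which is to see whether the drug displaces nuclear RNA-binding proteins. A compound's listed target is an unreliable guide here. The PKR inhibitor C16, applied at 5 μM from an hour before stress, can all but erase arsenite granules, although arsenite works chiefly through HRI and eIF2α stays phosphorylated. C16 shares with actinomycin D the ability to push HuR and TIA-1 into the cytoplasm, where they may buffer mRNA leaving polysomes.

He should proceed as follows.

1. Image HuR with inhibitor alone and with inhibitor plus stress. Compute each cell's nuclear mean divided by its cytoplasmic mean. Values under those of matched vehicle controls signal redistribution.
2. Replace the TIA-1 counts, whose background may have shifted, with endogenous YB-1 measurements. Granule signal equals total granule area × (mean granule intensity − surrounding cytoplasmic intensity). Overexpressed YB-1 is unsuitable because it suppresses granules.
3. Run several doses and pretreatment lengths, and graph granule signal against the HuR ratio. Look for a condition that inhibits the kinase while sparing HuR, or knock the kinase down.
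4. Assay eIF2α phosphorylation. If it holds up as granules disappear, the interference is downstream or parallel.
5. Switch the trigger to 2.5 μg/ml puromycin with 10 μM VER-155008, then remove the inhibitor while continuing that stress. With C16, expect granules and nuclear HuR back in roughly an hour.
6. Ask whether the nucleus is needed. Give 1 μM cytochalasin D for one hour, spin inverted coverslips at 8,000 × g for 25 minutes at 34°C, wash, and rest the cells for an hour. Apply drug and stress. Suppression confined to nucleated neighbors indicates nuclear dependence, which is established only for actinomycin D.

His revision should treat any HuR movement as a warning sign. Support for this explanation comes from one cell line and does not prove causation.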